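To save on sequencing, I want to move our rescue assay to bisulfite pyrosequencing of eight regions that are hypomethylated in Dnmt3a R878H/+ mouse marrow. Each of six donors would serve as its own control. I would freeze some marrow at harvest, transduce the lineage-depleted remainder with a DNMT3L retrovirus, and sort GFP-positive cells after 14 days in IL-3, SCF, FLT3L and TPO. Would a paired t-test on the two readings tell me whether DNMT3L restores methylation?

Methylation at these regions is higher in R878H/+ cells after two weeks of culture with empty vector than it is in fresh mutant marrow. The difference is in the DNA you collect, so a pyrosequencer will report it too. Pairing by donor accounts for differences between mice, but leaves this gain inside every pair. Your test could be highly significant even if DNMT3L did nothing.

Keep the paired design and change what you pair. Divide each donor's depleted cells into three portions, and transduce them side by side with empty vector, DNMT3L and wild-type DNMT3A1, which shows what a working construct achieves. Give them the same medium and feeds, and sort all three on day 14. Assay your eight regions in each portion and average them to get one value per sample. Run the frozen marrow and fresh wild-type marrow as well, to show the starting and normal levels.

Then apply your paired t-test to DNMT3L versus empty vector across the six donors, and report the mean of those differences as the rescue.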